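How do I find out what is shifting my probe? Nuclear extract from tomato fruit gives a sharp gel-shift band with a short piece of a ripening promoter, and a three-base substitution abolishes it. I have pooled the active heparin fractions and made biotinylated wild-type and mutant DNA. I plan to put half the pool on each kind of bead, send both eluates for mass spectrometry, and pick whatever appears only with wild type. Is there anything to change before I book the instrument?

**Best answer:** Yes, add a second binding round with the beads swapped. After one pass, sticky proteins can swamp your list, and enough factor may cling to mutant DNA that your filter throws it out.

Bring the pool to gel-shift salt, add titrated poly(dI-dC), starting near 15 µg/mL, and halve it. Prepare two equally loaded portions of each bead type. Incubate one half with mutant beads and the other with wild-type beads for an hour in the cold. **Then move the mutant-bead supernatant onto fresh wild-type beads, and the wild-type-bead supernatant onto fresh mutant beads.** Both samples have now shed sticky proteins, and the control has also lost your factor.

Incubate again, wash identically, and elute in salt steps up to 1 M KCl. Submit the active wild-type fraction with its matching control. Background will remain, so rank hits by spectral counts and distinct peptides.

Evidence for this design is limited, so gel-shift both first supernatants. Activity should survive mutant beads and mostly disappear after wild-type beads. If mutant beads remove much of it, or it cannot last through two incubations, this won't suit your protein.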